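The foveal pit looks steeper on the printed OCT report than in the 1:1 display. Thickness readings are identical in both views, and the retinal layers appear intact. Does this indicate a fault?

No, this is almost certainly just display scaling. OCT reports usually stretch the image vertically, often by a factor of two to four, so that the thin retinal layers are easier to see. That makes the pit look deeper and steeper, while the 1:1 view shows it closer to its true proportions. Thickness is calculated from the underlying scan data, which is why your readings agree.

If you'd like to confirm it, compare the horizontal and vertical scale bars on the printout. The same distance in microns should be drawn longer vertically. Switching the same B-scan to the stretched view on screen should reproduce the printed shape. The device needs no service, and the patient needs no repeat scan.

Use the stretched view for inspecting layers and the 1:1 view for judging shape, slopes or angles. Make sure that 1:1 means microns, since some software also offers a 1:1 pixel view that is still stretched. Take measurements with the software calipers, and keep the aspect ratio the same when comparing visits or preparing figures.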